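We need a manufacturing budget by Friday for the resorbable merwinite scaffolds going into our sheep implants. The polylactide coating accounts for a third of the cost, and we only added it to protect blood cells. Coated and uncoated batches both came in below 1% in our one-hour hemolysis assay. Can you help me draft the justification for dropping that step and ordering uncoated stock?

Keep the coating budgeted until you have an overnight result. Merwinite keeps reacting, so an early tie can conceal a wide gap in later lysis.

Run both batches at equal loading and 37 °C, with separate triplicates for 1 and 24 hours. Give each duration its own saline, water-lysis and cell-free scaffold tubes. From blank-corrected hemoglobin absorbances, compute 100 × (sample − saline)/(water − saline). Base your justification on the 24-hour comparison, quoting both. Evidence here is narrow, and tubes probably overstate harm in sheep, but one day will test your assumption.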